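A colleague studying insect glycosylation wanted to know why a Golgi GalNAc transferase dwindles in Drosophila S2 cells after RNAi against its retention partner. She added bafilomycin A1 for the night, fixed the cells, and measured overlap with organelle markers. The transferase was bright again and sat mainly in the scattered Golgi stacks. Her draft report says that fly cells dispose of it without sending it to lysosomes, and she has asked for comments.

Staining after bafilomycin is customary, but lengthy treatment can apparently prevent Golgi export, so lysosome-bound protein could give this very picture. Whether that happens in S2 cells needs checking.

She should isolate lysosomes from control and depleted cells never exposed to bafilomycin, each grown with and without 24 hours of E64d, leupeptin and pepstatin A. She should then blot for intact transferase and fragments, which microscopy may overlook, relative to a lysosomal membrane marker. Enrichment after RNAi supports delivery and may emerge only once digestion is slowed. Finding none leaves the question open.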